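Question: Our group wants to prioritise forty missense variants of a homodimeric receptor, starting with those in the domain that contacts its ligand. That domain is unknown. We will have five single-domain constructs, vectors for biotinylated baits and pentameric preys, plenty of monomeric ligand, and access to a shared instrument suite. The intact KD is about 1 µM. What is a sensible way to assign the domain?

Best answer: Consider what you will be excluding, and on what grounds. Whole regions will be set aside because they do nothing once detached from an oligomer. Yet detachment can itself hide an activity from a particular readout, without removing the residues responsible.

With your vectors, the natural readout is a plate screen, where a domain deprived of its twin might stay dark. You would then demote the very variants you want.

Swapping bait and prey is no guarantee. A domain can fail both ways and nevertheless bind with about the intact KD in surface plasmon resonance (SPR). This rests on little evidence, and lost pairing is only a candidate cause, but five constructs are few enough to check.

Measure every domain by SPR, including any plate negatives, before invoking a shared site or engineering dimers. Capture the biotinylated domains and whole ectodomain at equal molar density, and flow freshly gel-filtered ligand over them at 0.1 to 10 µM. Subtract a tag-only reference, fit the plateaus, and start with the variants in whichever domain saturates with a KD close to the ectodomain's.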